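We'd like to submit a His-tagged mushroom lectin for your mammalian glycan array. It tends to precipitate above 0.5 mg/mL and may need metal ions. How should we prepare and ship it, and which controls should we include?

Send it at about 0.2 to 0.3 mg/mL, comfortably below where it precipitates. Arrays are commonly probed at around 5 and 50 µg/mL, sometimes up to 200, so there's no need to concentrate it. About 200 µg usually covers a screen and repeats, but confirm the amount and delivery date with us before shipping.

Use 20 mM Tris or HEPES with 150 mM NaCl at pH 7.4, plus 2 mM each of CaCl2 and MgCl2. Avoid phosphate and EDTA, and dialyze out imidazole and any sugar used in purification. If you suspect it needs manganese, add 0.1 mM fresh and tell us so the assay buffer can match. Spin it hard and measure the concentration afterward.

Ship overnight on cold packs early in the week, provided a test aliquot stays clear and active for several days at 4 °C. Otherwise, send snap-frozen aliquots on dry ice after checking that it survives a thaw.

For controls, include a few milliliters of matching buffer and, if available, a nonbinding mutant or unrelated His-tagged protein. Request an anti-His-only run for detection background, an EDTA-treated run for metal dependence, and sugar competition if you know an inhibitor.

Please enclose a gel image, the tag position and any evidence of activity, such as hemagglutination. That makes a blank array much easier to interpret, and if binding is merely weak, precomplexing with the detection antibodies often brings it out.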